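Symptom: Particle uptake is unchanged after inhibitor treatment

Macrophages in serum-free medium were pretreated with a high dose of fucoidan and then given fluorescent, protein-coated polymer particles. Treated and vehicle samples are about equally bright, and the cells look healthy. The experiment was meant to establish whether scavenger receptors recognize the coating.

Reporting "no receptor involvement" could mistake two opposing effects for no effect. Saturating fucoidan can stimulate particle uptake enough to offset the receptor blockade it causes.

To find out, repeat the assay on washed, serum-free cells with both uncoated and coated particles. Give each vehicle and a fucoidan series reaching saturation. After subtracting the matching cell-only signal, divide treated by vehicle median fluorescence within each biological replicate. Test whether the responses differ using the interaction of coating and fucoidan on log fluorescence.

- If uncoated uptake climbs while coated uptake stays level, blockade may be hidden.
- If uncoated uptake climbs while coated uptake drops, protein recognition is supported.
- If both climb alike, you have no evidence of recognition.

Stimulation is known for PEGylated polymersomes in RAW 264.7 cells and may not occur elsewhere, so let your uncoated samples decide. Check viability and surface SR-A1, and confirm any receptor assignment by knockdown or antibody blockade.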